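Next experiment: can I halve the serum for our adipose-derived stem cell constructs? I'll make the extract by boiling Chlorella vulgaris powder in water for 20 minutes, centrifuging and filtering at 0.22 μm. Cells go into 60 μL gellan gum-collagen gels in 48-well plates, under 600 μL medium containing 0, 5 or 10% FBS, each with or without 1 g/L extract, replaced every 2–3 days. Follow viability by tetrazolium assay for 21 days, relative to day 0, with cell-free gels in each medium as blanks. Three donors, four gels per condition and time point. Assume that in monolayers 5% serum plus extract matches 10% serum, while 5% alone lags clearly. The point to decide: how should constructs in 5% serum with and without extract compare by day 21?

Carrying the monolayer result into a gel first requires that the extract reach the cells. A 60 μL construct is roughly 0.6 mm thick if spread across the well, or a couple of millimetres as a dome, and is mostly water. A boiled, filtered extract contains largely amino acids, peptides, nucleotides and soluble carbohydrates, which should cross that distance within hours to about a day. Anionic gellan could bind some cationic components, but the tenfold volume of medium is repeatedly replaced. Hiding the benefit would require exclusion lasting many days, which is unlikely in a gel that admits serum proteins.

The extract could also reduce tetrazolium directly and imitate growth. However, cell-free gels in each matching medium capture that contribution. A change in metabolism per cell remains possible, so the result strictly measures viable metabolic activity, but nothing given suggests a shift large enough to reverse the ranking.

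Slower proliferation in three dimensions could narrow the gap between media. Eliminating it would require the matrix to limit growth almost completely, whereas collagen provides attachment sites and 21 days allows modest differences to accumulate.

By day 21, constructs in 5% serum plus extract should therefore show a higher blank-corrected signal relative to day 0 than those in 5% alone, and should be close to those in 10% serum. The margin may be smaller than in monolayers, but that outcome would support halving the serum for construct growth and viability.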